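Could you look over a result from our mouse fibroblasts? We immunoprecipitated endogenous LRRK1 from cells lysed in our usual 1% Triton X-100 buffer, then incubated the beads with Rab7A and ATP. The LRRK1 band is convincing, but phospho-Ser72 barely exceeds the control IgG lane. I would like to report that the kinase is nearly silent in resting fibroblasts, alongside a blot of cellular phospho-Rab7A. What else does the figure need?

Your kinase passed through Triton before you assayed it. That detergent recovers LRRK1 well but leaves it with low activity, so a convincing band cannot support your conclusion.

Lyse matched dishes in 1% Triton and in 0.3% CHAPS, keeping Triton out of the washes. Digitonin at 1% also preserves activity but costs more. Assay both precipitates beside recombinant LRRK1 with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal for each.

If CHAPS brings this value closer to the recombinant benchmark, your original preparation underestimated activity, and you should use CHAPS from now on. This check matters because the evidence is limited and comes from overexpressed protein in human cells.

You can keep Triton for the cellular phospho-Rab7A panel, where the enzyme need not work after lysis. CHAPS and digitonin extract only about half as much total and phosphorylated Rab7A, so avoid comparing raw lysate signals between buffers.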